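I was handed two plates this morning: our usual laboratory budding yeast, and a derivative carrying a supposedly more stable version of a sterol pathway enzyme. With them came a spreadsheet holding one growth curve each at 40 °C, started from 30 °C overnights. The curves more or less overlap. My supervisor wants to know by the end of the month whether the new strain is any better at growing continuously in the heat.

Those curves came from cells that were built at 30 °C and only then warmed. Both strains may have been running on inherited enzymes and lipids. That explanation is untested, but a real advantage can take a day or two to appear, so I can't call this negative yet. Inherited material roughly halves with each doubling. Trimming the first hours won't remove much, and a saturated flask hardly divides, so I need daily transfers.

First I'll confirm that the parent struggles but still grows at 40 °C, and that the shaker holds within 0.5 °C. Going hotter to force a difference could erase it, since several enzymes may fail together.

I'll pick five colonies per strain, preculture them in YPD at 30 °C, and never pool them. Each goes into 20 mL of YPD at OD600 0.1, shaking at 200 rpm and 40 °C. Every 24 hours I'll read the density and restart at 0.1. The volume to carry over is 0.1 × 20 mL / measured OD600, so a reading of 2.0 would mean 1 mL plus 19 mL of fresh medium.

Above all, I must book seven passages and keep going if the first two look identical. Little is known about how the delay varies, so I'll plot every day and extend the run if either strain is still drifting. The trends decide when I stop, whatever the p values say.

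I'm fixing the analysis now. Successive days aren't independent, so each lineage contributes its mean over the last three stable passages to a two-sided Welch's t-test.

I'll believe a lead that holds across days and lineages. If one flask suddenly jumps, I'll suspect a mutation and repeat with independent transformants. A matching 30 °C series will tell me whether the effect is specific to heat. If my supervisor wants a growth rate, I'll record a curve in a late passage, because daily density also reflects lag and yield.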